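Diaminopropane has two reactive ends, so it can tie two acetoacetate-bearing polymer chains together. Add a large excess, though, and the material softens at a lower temperature. Linkers attached at just one end probably curl into rings, using up sites while joining nothing.

Now consider peptide fibres that light can polymerise to reinforce a gel. You might suppress their charge to make them assemble more strongly. Yet a runny neutral solution can react better, probably because its packing suits the reaction. Both processes peak before you run out of ways to push them.

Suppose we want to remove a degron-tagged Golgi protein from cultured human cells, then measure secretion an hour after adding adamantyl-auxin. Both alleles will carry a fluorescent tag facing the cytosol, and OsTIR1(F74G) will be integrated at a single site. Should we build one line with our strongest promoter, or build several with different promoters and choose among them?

The first option assumes that the curve keeps climbing. But the receptor, like our linker, must hold two partners, here the target and a ubiquitin ligase. A surplus might occupy each separately, although nobody should call that proven. We could then see continued secretion, sustained by leftover protein, and wrongly declare the protein dispensable.

Build several. In budding yeast, receptor from the very strong TDH3 promoter can leave more target than receptor from moderate ADH1, and degrade more before treatment. Human cells may peak elsewhere, so compare weak, moderate and strong expression. Measure untreated fluorescence against receptor-free cells, then the fraction remaining at 30 and 60 minutes. Choose the line with the least target at one hour and tolerable basal loss.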